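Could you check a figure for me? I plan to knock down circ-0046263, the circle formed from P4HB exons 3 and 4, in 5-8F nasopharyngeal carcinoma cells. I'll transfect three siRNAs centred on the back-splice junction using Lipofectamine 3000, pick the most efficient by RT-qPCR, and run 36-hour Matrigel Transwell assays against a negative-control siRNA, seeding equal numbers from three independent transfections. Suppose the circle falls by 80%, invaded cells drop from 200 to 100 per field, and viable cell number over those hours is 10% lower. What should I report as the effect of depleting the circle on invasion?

My first thought is whether the siRNA could also lower linear P4HB, since the message contains both exons and losing its protein could affect invasion. However, the end of exon 4 joins the start of exon 3 only at the back-splice junction. A centred siRNA therefore finds only about ten consecutive matching bases at either site in the linear message, which is generally too few for efficient cleavage. Weak seed-mediated repression is possible, but explaining a halving of invasion would probably require substantial loss of P4HB, and this design makes that unlikely. I would confirm it by measuring linear P4HB in the same cDNA, using primers outside exons 3 and 4.

Next I wonder whether there are simply fewer cells available to invade. Viable number would have to fall by about half to explain the result, and it falls by only 10%. If I apply that whole deficit to the control count, I expect 180 cells per field, against the 100 observed. That gives 100/180, or 0.56 of control. Because the cells start at equal numbers and the deficit develops during the assay, this may slightly overcorrect.

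I also consider whether the chosen siRNA could affect an unrelated motility gene. Nothing here points to that, and your second-best siRNA offers a convenient check on the attribution.

I would report that junction-targeted knockdown, which lowered circ-0046263 by 80%, reduced invasion of 5-8F cells by 50% relative to control siRNA over 36 hours, from 200 to 100 cells per field. Alongside that, I would give the 10% fall in viable number and note that the reduction is about 44% after allowing for it. I would not scale the effect up to complete depletion, since the response need not be linear.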